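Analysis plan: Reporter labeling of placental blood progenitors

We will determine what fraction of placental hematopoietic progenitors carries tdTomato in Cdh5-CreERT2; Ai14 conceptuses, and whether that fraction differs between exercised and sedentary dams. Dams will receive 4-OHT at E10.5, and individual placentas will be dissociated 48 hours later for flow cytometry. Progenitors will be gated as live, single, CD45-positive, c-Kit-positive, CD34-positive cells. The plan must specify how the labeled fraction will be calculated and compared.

In the placenta, tdTomato from this driver does not identify a cell type by itself, because it marks several trophoblast populations along with endothelium and hematopoietic progenitors. That matters when identity is inferred from the reporter, as when red linings in the labyrinth are all counted as fetal vessels. Here, CD45 and the progenitor markers identify blood cells before tdTomato is examined. Labeled trophoblast enters neither the numerator nor the denominator, so the standard calculation applies and no trophoblast co-stain is required.

The analysis will proceed in this order.

1. We will compensate with single-color controls and keep acquisition settings consistent across collection days.
2. We will exclude debris, doublets and dead cells, then select CD45-positive cells and their c-Kit-positive, CD34-positive subset. Fluorescence-minus-one controls will guide these boundaries.
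3. We will set the tdTomato threshold on the same population from pulsed Cre-negative Ai14 littermates, which accounts for background and reporter leak.
4. For each Cre-positive placenta, the labeled percentage will be 100 times the number of tdTomato-positive progenitors divided by the number of all gated progenitors.
5. Minimum viability and event counts will be fixed before acquisition. An analyst unaware of the dam's group will apply those criteria and the gates.
6. We will average placentas within each litter and compare groups with the dam as the experimental unit. The report will show individual placentas, litter means and the group difference with its 95% confidence interval.

We expect most progenitors in the sedentary group to be labeled. The measured percentage will be reported directly as reporter labeling among placental hematopoietic progenitors, with no correction for trophoblast.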